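Two amino acid substitutions, intended only to stop a protein being cut, can make a mouse resemble a complete knockout. Staining gives no warning, because the protein is plentiful and sits where it should. The change possibly harms its structure or prevents cleavage that the animal needs.

Gene editing offers a companion case. A reporter with a separate promoter can light up cells in which the inserted corrective sequence yields scarcely any protein, possibly because one promoter inhibits the other. In both cases, evidence that something has arrived is mistaken for evidence that it has worked.

Exercise

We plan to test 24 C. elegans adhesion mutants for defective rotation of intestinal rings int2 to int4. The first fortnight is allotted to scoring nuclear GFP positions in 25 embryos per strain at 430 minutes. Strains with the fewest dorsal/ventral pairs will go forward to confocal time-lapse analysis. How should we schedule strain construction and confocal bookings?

Solution

Every later booking depends on a filter that takes arrival as proof of success, and such filters let failures pass. A dorsal nucleus is like the well-located protein or the lit reporter, while movement of the cell is the outcome left untested. Nuclei can be dorsal and ventral in rings that remain left/right, so even the nearly universal defect of netrin mutants looks small. The error in these adhesion mutants is unknown, but the best candidates could be dropped, and studying the hits cannot recover them.

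Schedule crosses first, putting intestinal and general membrane reporters into all 24 strains. Book confocal time for every strain at 395–440 minutes, plus wild-type and unc-40 controls. In transverse sections, accept rotation only where both boundaries have advanced the same way from the midlines, leaving dorsal and ventral cells. Reserve longer sessions, starting before 340 minutes with stacks every eight minutes, to track left/right identity and detect rings that turn backwards.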